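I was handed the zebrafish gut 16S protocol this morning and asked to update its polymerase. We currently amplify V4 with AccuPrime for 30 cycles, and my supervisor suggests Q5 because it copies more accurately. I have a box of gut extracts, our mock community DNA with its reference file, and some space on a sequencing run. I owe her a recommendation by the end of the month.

My reads will come from related genes copied together, so unfinished strands can prime on the wrong species and become chimeras. Q5's fidelity only promises fewer wrong bases, which denoising mostly fixes anyway, while my caller will miss many chimeras.

I therefore need to sequence the mock with both enzymes, at 30 cycles and lower. I'll generate all two-parent chimeras from the references and find the percentage of reads at least three bases closer to a chimera than to any reference. If Q5 raises that markedly, I'll recommend keeping AccuPrime.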